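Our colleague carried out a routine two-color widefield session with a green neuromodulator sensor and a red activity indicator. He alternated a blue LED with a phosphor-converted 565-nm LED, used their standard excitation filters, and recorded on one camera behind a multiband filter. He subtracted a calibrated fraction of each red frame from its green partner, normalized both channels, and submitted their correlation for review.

The subtraction treats the red frames as a pure reference, which he has not shown. His 565-nm LED also gives off violet near 425 nm. This can slip through the excitation filter, put green fluorescence into those frames and exaggerate the correlation.

He should insert a 450-nm longpass in that excitation arm and image a green-only preparation both ways. If the signal drops further than ordinary filter loss explains, he should record again with the longpass in place. Unmixing and interpretation should wait until the red frames are shown to be clean.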